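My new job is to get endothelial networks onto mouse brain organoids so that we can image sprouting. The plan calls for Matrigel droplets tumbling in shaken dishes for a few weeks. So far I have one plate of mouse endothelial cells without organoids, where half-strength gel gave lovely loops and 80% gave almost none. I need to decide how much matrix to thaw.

Those loops tempt me, but my droplets are only temporary transport. As gel breaks down, cells arrive at the growing organoid and can connect there, so an empty-looking well does not disqualify 80%. Breakage matters more, given that Geltrex droplets are fragile even at 60%. I will start with four volumes of gel to one of cell suspension. I am borrowing that ratio from human Geltrex cultures, so I will check intact droplets and CD31 networks on shaken mouse organoids at neighboring strengths, diluting only if networks are poor and softer droplets hold.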